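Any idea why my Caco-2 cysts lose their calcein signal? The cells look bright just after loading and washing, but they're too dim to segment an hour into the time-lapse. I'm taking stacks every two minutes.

My best bet is photobleaching, followed by active efflux, since Caco-2 cells export calcein through MRP transporters. To separate them, compare your time-lapse field at one hour with an unexposed field in the same well.

1. If only the imaged field fades, it's light exposure. Reduce laser power, use binning and fewer slices, and image every five to ten minutes.
2. If both fade, suspect efflux. Probenecid at 1 to 2.5 mM can help, but may disturb the transport or swelling you're measuring.
3. If cells go dark abruptly or bleb, check for membrane damage with propidium iodide. Reduce the light and check temperature and pH.

If you only need outlines for segmentation, I'd switch to CellTracker Green CMFDA (about 5 µM for 30 minutes, serum-free), which is usually retained much longer.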